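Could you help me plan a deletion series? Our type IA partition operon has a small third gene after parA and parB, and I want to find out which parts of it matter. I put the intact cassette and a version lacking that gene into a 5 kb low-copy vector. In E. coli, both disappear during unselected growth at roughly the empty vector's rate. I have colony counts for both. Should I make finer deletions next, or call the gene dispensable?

Do neither until the intact cassette stabilizes the vector, since a deletion currently has no activity to lose. ParB spreading from parS may be silencing backbone genes and concealing a difference between your constructs.

Move both versions into a backbone carrying lacIq, and bracket each cassette, including its promoter and parS, with one symmetric, high-affinity lac operator on either side. The origin, replication genes, marker and reporter belong outside. Bound LacI can then fence ParB in. Do not skip lacIq: with only the host's repressor, even a functional cassette can still resemble empty vector. Keep lac inducers out of the medium.

Test intact, deleted and empty constructs with and without lacIq, using three independent unselected cultures each. At 0, 20 and 40 generations, score the fraction of colonies from nonselective plates that carry plasmid. Check copy number by qPCR too, because this barrier has had little testing across cassettes.

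Once the intact lacIq construct clearly outlasts its empty control, compare the deletion in that background. Map more finely if retention drops.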